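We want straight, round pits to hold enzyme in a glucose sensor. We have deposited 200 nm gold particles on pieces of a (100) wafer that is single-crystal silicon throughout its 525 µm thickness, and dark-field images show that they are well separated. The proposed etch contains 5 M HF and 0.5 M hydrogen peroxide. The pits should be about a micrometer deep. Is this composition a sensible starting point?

The choice follows from how a pit forms. Peroxide is reduced at the gold, oxidizing the adjacent silicon, and HF dissolves that silicon. When dissolution keeps pace with oxidation, removal stays concentrated beneath the particle, which descends. The balance is expressed as ρ = [HF]/([HF] + [H2O2]), and experience puts straight pores above roughly 0.7.

This reasoning assumes that there is more silicon below. In a 12–18 nm film on buried oxide, the downward route ends almost immediately. That is probably why large particles cut sideways slits there at around 0.15 M peroxide, and why such films need about 20 mM in concentrated HF.

Here the silicon continues for 525 µm, hundreds of times the intended depth. The gold meets no oxide floor, so the ordinary criterion applies:

ρ = 5/(5 + 0.5) ≈ 0.91.

Go ahead with the proposed bath under full HF precautions, as skin exposure can be fatal. Expect pits roughly as wide as the particles. Etch a spare piece for a known time, check depth and straightness in an SEM cross section, and adjust the time to reach one micrometer.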